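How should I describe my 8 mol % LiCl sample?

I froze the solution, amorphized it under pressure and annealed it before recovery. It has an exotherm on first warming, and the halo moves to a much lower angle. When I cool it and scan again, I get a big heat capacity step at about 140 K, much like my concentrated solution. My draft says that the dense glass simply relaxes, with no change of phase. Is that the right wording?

You can't tell from that rescan. Frozen, pressure-amorphized LiCl can stay polyamorphic to roughly 10 mol % while its expanded state shows a large glass transition near 140 K. Your exotherm and halo shift don't settle it either, since a salt-dominated glass can produce both, and even a compression step, without changing phase.

Go back and magnify the first heating curve. At 30 K/min, is there a separate glass transition around 120 K, followed by a spike and the exotherm? If so, the dense and expanded states have distinct transitions, which supports polyamorphism. If both scans show only the large step of your concentrated solution, your wording is reasonable.

Before trusting an absence, make sure your anneal could expose the feature. One working route is 175 K at 1.9 GPa, decompression at 140 K to 0.15 GPa, and a quench. Put pure water through it as a control.

Reports are mixed and depend on preparation, so verify this on your own material with diffraction about every 2 K. A jump with coexisting halos supports a transition. Drift over about 10 K favors relaxation, provided the calorimetry agrees, because salt-broadened halos can blur together.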